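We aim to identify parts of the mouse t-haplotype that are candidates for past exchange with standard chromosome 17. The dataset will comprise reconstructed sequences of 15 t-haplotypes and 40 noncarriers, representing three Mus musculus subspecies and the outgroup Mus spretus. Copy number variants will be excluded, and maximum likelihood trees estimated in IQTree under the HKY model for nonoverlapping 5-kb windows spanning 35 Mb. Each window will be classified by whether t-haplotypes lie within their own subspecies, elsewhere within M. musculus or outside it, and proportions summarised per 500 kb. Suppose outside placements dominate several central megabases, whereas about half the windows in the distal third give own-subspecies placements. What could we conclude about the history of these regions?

The straightforward reading is that the two regions have different histories. Central t sequences that fall outside M. musculus retain an old lineage that has exchanged little with standard chromosomes. Distal t sequences that fall within their own subspecies share recent ancestry with local standard chromosomes, as expected from exchange after the subspecies began to diverge.

Could the tree-building method create this contrast? At roughly 0.5–2% divergence, sequences in a 5-kb window differ at some 25–100 sites, and repeated substitutions at one site are rare. HKY, richer models and other tree methods therefore have essentially the same signal to work with. Some weakly resolved windows will switch category, but each 500-kb summary draws on up to 100 windows, and the same procedure applies throughout. To produce the pattern, the method would have to move sequences from outside the species into their own particular subspecies across hundreds of windows, preferentially in the distal third. That is not plausible at these divergences.

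The regional reading therefore holds. The distal third is a mosaic whose own-subspecies windows are the candidates for past recombination or gene conversion, with runs of adjacent windows taking priority. The central megabases have been largely sheltered from exchange and are the best place to study the haplotype's early history.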